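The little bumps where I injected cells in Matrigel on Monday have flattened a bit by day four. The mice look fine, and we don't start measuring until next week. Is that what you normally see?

Yes, that's normal. Most of Monday's bump was Matrigel and the liquid you suspended the cells in, so it flattens over the first few days as the fluid is absorbed and any injection swelling settles. It may become barely palpable before growth takes over, and that doesn't mean the cells have failed to take.

Many lines produce a firm, enlarging nodule within one to three weeks, although slow lines and low cell doses take longer. For now, carry on with your usual health checks and weights.

When you start measuring next week, treat the first readings as a baseline, since a leftover plug can pass for a small tumor. Measure two or three times weekly, ideally with the same person on the calipers, and calculate volume as length times width squared, divided by two. Wait for growth on two successive measurements before randomizing, typically at 100 to 150 mm3, so you know you're enrolling growing tumors.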